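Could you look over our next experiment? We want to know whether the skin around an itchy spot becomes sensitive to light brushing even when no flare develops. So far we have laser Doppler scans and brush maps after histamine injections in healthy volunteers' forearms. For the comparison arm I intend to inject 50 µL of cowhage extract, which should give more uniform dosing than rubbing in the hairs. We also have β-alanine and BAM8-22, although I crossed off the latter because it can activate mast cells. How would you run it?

Change the comparison agent first. Cowhage loses its nearly flare-free character when injected: expect something over ten square centimetres instead of about one. Injection probably reaches deeper mechano-insensitive C-fibres that the hairs miss. Any brush sensitivity you found would therefore say nothing about skin without flare.

Use β-alanine at 8.9 mg/mL, and restore BAM8-22 at 0.04 mg/mL. Its mast-cell action may give a little local erythema, but this dose largely spares the fibres responsible for spreading flare. Make both up in synthetic interstitial fluid at pH 7.4, and do not copy the stronger spicule recipes.

Give 50 µL intracutaneously per site, at least 10 minutes apart, and include vehicle. Scan beforehand and at 1.5 and 3.5 minutes, collecting separate itch and pain ratings for 6 minutes. Multiply the count of pixels above baseline noise by pixel area, and keep the larger result. Check a provisional 1 cm² cutoff against your controls.

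These doses rest on modest evidence, so pilot them. Interpret the brush maps only after confirming that each site itched without widespread flare.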